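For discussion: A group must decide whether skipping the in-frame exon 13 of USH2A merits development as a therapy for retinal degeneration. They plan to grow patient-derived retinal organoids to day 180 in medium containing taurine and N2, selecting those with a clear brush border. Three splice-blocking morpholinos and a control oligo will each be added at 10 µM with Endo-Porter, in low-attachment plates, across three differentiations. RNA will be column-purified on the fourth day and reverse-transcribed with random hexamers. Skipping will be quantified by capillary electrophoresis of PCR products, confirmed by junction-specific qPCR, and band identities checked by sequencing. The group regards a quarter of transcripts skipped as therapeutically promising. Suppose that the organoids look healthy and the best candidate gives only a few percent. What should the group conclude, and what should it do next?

The assay reports the proportion of USH2A RNA lacking exon 13 at harvest. That proportion depends on whether the morpholino reaches photoreceptor nuclei, whether it redirects splicing there, and how much older RNA remains. A few percent could reflect a limit at any of these steps, or simply natural skipping if the control oligo gives a similar value.

Measurement error is unlikely to conceal a large effect. PCR tends to favour the shorter, skipped product, and any decay of mutant transcripts would also raise the skipped fraction. Junction qPCR and sequencing guard against misidentified bands. Dilution by other cell types is a weak explanation because retinal USH2A comes mainly from photoreceptors, while the brush border argues against serious immaturity.

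Delivery is harder to dismiss. Morpholinos are uncharged, and Endo-Porter depends on endocytosis followed by endosomal escape. Photoreceptors lie at the organoid surface, but contact with the medium does not establish uptake into these mature, tightly packed neurons. If almost no oligo reached their nuclei, the group would see healthy organoids and little skipping with all three sequences, just as described. The control oligo cannot expose that failure, and a fluorescent tag could mislead by glowing inside endosomes. Four days may also be too short for slow uptake and transcript turnover.

The group should conclude that this treatment missed its threshold, with a substantial risk that exposure was inadequate. It is very likely premature to abandon exon 13 skipping, although the cause of the shortfall remains uncertain. The experiment should be repeated with two changes. The first is a positive control morpholino, already shown to alter splicing of a photoreceptor-specific transcript and delivered identically. The second is to extend treatment, with sampling over roughly two to four weeks. If that control works while USH2A skipping stays low, these candidates are probably poor. If it also fails, delivery needs solving before the therapeutic idea can be judged.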